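Ten bases of supposedly neutral sequence are enough to hold an overlooked splicing signal. I've been reading how such a control insert can suppress a splice site in a reporter gene, so that real suppressors measured against it look inactive. Repeat transfections only make the wrong answer more precise. What carries over is that a reference with an effect of its own shifts every estimate.

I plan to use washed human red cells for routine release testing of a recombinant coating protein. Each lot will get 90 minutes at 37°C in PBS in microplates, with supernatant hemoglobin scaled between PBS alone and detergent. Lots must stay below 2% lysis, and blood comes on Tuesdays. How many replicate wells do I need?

Before counting wells, I notice that everything rests on one reference, and whatever damage that reference causes will be deducted from every sample. PBS is my neutral insert. Washed cells can lyse in it, while added protein can spare them, probably by coating surfaces and protecting membranes. A mildly lytic lot could therefore match PBS and pass, however many wells I used. I can't tell how large this bias is without measuring it.

So the replicate calculation waits for a pilot with a proper zero, since equalling PBS doesn't prove that a lot is harmless. I'll run the protein, bovine serum albumin (BSA) at equal molarity in the same buffer, PBS alone and full lysis, with a time-zero sample. Percent hemolysis will be 100 × (test − BSA)/(full − BSA), with PBS reported separately. Then I'll use the scatter of test minus BSA to choose enough wells to resolve 2%.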